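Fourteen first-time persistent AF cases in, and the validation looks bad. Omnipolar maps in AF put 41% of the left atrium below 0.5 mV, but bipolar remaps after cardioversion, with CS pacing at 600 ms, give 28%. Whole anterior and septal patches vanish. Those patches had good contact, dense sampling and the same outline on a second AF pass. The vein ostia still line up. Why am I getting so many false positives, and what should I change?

Most of those patches are probably real, rate-dependent low voltage that your 600 ms reference misses. Some tissue looks normal at slow rates but loses voltage and conducts slowly near AF rates. Good contact, repeatable outlines and aligned ostia argue against artefact.

Start by adding a 250 ms map before ablation, keeping the catheter, settings, CS site, density and 0.5 mV cutoff the same. Map 600 ms first, since fast pacing can reinduce AF. Accept only 1:1 capture and pause if blood pressure falls. If 250 ms is unsustainable, use the fastest tolerated rate and analyse that patient separately.

Pair points within about 3 mm, judging spatial overlap as well as total area. Report AF zones as fixed if also low at 600 ms, functional if normal at 600 but low at 250 ms, and unconfirmed if normal at both. Without fast maps, the vanishing patches in your fourteen cases are indeterminate.

If many stay unconfirmed:

- Try appendage pacing to test wavefront direction.
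- Reprocess the maps with the same electrogram type, since omnipolar usually reads higher.
- Check that your AF window spans several cycles, since short windows can miss the larger deflections.
- Colliding wavefronts reduce amplitude even in healthy muscle, so explore AF cutoffs of 0.2 to 0.35 mV against the fast map, validating with one patient left out at a time. Fitting to 600 ms could erase functional zones.

Reappearing at 250 ms makes a patch reproducible, but doesn't prove fibrosis or justify ablating it.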